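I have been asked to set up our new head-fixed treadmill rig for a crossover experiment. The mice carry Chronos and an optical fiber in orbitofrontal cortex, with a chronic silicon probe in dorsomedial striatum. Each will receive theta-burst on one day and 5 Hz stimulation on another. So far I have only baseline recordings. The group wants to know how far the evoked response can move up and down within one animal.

I cannot label these days "up" and "down" yet. Those expectations come from slices, and they hold in some awake preparations while failing entirely in others. In this pathway I should expect both days to resemble a control day, whereas sustained 60 Hz stimulation should cause strong depression. A different probe gives me no reason to expect otherwise. Still, the evidence is narrow and results vary among labs, so I will screen on this rig.

1. I will schedule four conditions. Theta-burst will have four pulses at 50 Hz per burst, ten bursts at about 10 Hz, and ten repeats. The others will be 5 Hz for 15 minutes, 60 Hz for five minutes, and time-matched test pulses alone to reveal drift.
2. I will use separate days, balance the order, and check that baselines recover, since depression may carry over.
3. I will set power for reliable responses, roughly 8–30 mW, then deliver 15 ms pulses at 0.2 Hz for 30 minutes on either side of induction.
4. I will measure peak-to-peak amplitude over the 100 ms following each pulse, keeping channels where this significantly exceeds the preceding 100 ms during baseline.
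5. For each minute, I will calculate 100 × amplitude / mean baseline amplitude.
6. I will average channels within each mouse, subtract its control-day change, and report a confidence interval across mice. Counting neighboring channels as independent could make a trivial difference look convincing.

If theta-burst does nothing, depression after 60 Hz would show that the response can change. I will also check evoked spiking and treadmill speed, because 60 Hz can speed mice up during delivery and slow them afterward.

Any depression could reflect dose or pattern, since I am comparing 18,000 pulses with 400. Field potentials also cannot tell me whether synapses or cortical excitability changed.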